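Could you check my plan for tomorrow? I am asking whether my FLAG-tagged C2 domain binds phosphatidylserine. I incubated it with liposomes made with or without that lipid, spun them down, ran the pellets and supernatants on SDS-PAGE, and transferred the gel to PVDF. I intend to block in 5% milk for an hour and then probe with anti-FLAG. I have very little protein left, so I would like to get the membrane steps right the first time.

Lipid head groups are tiny compared with blocking proteins, which may be why blocking first can suppress binding to lipids spotted on a membrane. In that kind of assay, the dried membrane is best placed straight into fresh blocker that already holds the test protein. Your samples, however, went through a gel. The lipid binding took place in the tube, and your PVDF carries transferred protein for an antibody to find. This is an ordinary western blot, so keep your plan.

1. Block for one hour in 5% milk in PBS with 0.1% Tween 20.
2. Incubate with anti-FLAG at the supplier's recommended dilution, and wash thoroughly.
3. Add HRP-conjugated secondary antibody for an hour, and wash again.
4. Take several exposures, and use one without saturated bands.

Allowing for the proportion of each sample loaded, calculate the pelleted fraction as pellet signal divided by the sum of pellet and supernatant signals. A reproducibly larger fraction with phosphatidylserine supports binding. A spin without liposomes will show whether the domain pellets by itself.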